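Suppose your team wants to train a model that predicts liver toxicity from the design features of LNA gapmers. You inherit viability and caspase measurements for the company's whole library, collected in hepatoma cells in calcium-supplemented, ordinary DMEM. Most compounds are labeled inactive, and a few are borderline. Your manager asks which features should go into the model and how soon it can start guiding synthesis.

First regenerate the labels with galactose replacing glucose. Hepatoma cells given glucose make enough ATP by glycolysis to withstand mitochondrial damage, so your model could learn that harmful gapmers are safe. Expose the cells to a concentration series for two to five days in glucose-free medium containing 10 mM galactose, 10% FBS and 9 mM added CaCl₂. Death and caspase activation, measured against untreated cells in that medium, should become much clearer. Predictive accuracy has not been established, however, so check the new labels against compounds with known animal outcomes before fitting anything.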